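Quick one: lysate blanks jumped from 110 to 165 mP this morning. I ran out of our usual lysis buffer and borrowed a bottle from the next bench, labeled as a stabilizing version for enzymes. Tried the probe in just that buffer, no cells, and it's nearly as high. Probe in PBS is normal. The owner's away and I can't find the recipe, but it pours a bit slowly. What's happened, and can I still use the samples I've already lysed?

The borrowed buffer most likely contains glycerol or a similar thickener, such as sucrose. Higher viscosity slows the probe's tumbling and raises polarization without any binding, which fits both the slow pouring and your cell-free test. Your samples are probably usable, so keep them on ice, or snap-freeze aliquots if you can't read them today.

The other candidate is probe binding to an additive such as BSA or detergent micelles. To check, read the probe in a twofold series of the borrowed buffer diluted in PBS, alongside free fluorescein or your probe's unconjugated dye. If both fall smoothly together, viscosity is the likely cause. If only the probe is raised, or it stays high after severalfold dilution, suspect binding. Include buffer without probe to catch background fluorescence.

If you have signal to spare, the easiest rescue is to dilute the lysates five- to tenfold in assay buffer, keeping the final probe concentration unchanged. Give every blank and standard the same fraction of borrowed buffer. If the target is too scarce for that, read them at the usual strength against standards made in the borrowed buffer, checking that free and saturated probe still give a useful window. Don't just subtract 55 mP, because viscosity raises the free probe's reading more than the bound probe's and can also affect binding. Allow extra incubation time and reread to confirm a plateau.

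If neither works, exchange the lysates into your usual buffer with spin desalting columns. These remove glycerol and sucrose, but not BSA or most micelles, so interference from those may mean lysing fresh cells. Spike one sample with a known amount of target to check recovery before comparing with earlier runs.

Set aside enough of the borrowed buffer for controls now, and ask for the recipe when the owner returns. If it contains BSA, your total protein measurements will be inflated too.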